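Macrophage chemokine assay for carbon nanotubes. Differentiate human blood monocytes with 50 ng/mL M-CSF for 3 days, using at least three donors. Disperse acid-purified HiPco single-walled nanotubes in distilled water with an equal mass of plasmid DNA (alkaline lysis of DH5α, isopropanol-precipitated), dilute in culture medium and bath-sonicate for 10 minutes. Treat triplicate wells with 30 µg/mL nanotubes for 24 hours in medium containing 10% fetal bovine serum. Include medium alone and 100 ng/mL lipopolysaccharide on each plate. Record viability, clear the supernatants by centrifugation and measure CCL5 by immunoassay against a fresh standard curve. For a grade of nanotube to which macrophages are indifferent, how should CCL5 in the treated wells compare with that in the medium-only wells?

Suppose an inert nanotube were scored as inflammatory, although medium gave a low baseline, lipopolysaccharide responded and viability was good. The cause would have to be something present only in the treated wells.

Endotoxin on the nanotubes is one possibility, but high-temperature synthesis and acid purification make them an unlikely major source. The dispersant is a much stronger candidate. An equal mass means 30 µg/mL of plasmid DNA from E. coli, and alkaline lysis followed by isopropanol precipitation carries lipopolysaccharide along with it. Even a conservative rough estimate of 10 endotoxin units per microgram gives 300 units/mL, or about 30 ng/mL, and crude preparations can contain far more. Human macrophages respond to well below 1 ng/mL, helped by the lipopolysaccharide-binding protein in serum. Sonication will not destroy it, and none of the controls contains the DNA.

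Nanotubes could adsorb some endotoxin or CCL5, but they would need to remove nearly all of it to hide the response, which is unlikely with serum competing for their surface.

CCL5 should therefore be well above medium alone, possibly approaching the lipopolysaccharide control, even with nanotubes to which the cells are indifferent. The remedy is to use endotoxin-free DNA or another clean dispersant, include an identically processed dispersant-only control, and test the final dispersion for endotoxin with a spike-recovery check. Only secretion above that matched control, using clean material, could be attributed to the nanotubes.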